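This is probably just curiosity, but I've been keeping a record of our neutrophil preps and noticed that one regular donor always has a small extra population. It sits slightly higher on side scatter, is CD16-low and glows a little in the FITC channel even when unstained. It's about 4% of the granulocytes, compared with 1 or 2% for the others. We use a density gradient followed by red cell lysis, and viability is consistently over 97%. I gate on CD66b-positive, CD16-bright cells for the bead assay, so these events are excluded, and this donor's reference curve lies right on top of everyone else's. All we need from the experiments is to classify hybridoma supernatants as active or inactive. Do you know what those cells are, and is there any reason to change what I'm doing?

Those are almost certainly eosinophils, and there's no reason to change what you're doing. They come down with neutrophils on a density gradient and match your description well: higher side scatter, little or no CD16, and granules that autofluoresce in the FITC channel. Around 4% of granulocytes is within the normal range, and some healthy people consistently run a little higher than others, often with mild allergies.

Eosinophils also express CD66b, so it's your CD16-bright gate that keeps them and their autofluorescence out of the bead readout. With this donor's reference curve matching the others, your active or inactive calls are sound, and you can keep using the donor.

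If you'd like to confirm it for fun, add anti-Siglec-8 to a spare aliquot of the next prep, using a bright red dye such as APC to stay clear of the autofluorescence.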